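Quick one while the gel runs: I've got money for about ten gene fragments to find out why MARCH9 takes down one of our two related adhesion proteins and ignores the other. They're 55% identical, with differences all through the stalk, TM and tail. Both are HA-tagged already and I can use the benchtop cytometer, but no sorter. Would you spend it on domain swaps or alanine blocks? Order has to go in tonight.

Domain swaps. You have a sensitive protein and a resistant relative, so swaps can show which region transfers sensitivity. Alanine blocks only show loss, can miss a feature that protects the resistant protein, and would be spread thinly over three regions.

I'd order five reciprocal pairs: stalk alone, TM alone, tail alone, TM plus tail, and stalk plus TM. The TM is my best bet for MARCH9, but recognition there also needs a suitably placed ubiquitin acceptor in the tail, and the double swaps catch that kind of joint requirement.

Before ordering, align the tails and look at the lysines, especially near the membrane. If the resistant protein lacks one that the sensitive protein has, replace the stalk plus TM pair with a resistant version gaining that lysine and a sensitive version with its tail lysines changed to arginine. That could answer it in one round.

Put junctions in conserved stretches where possible, use the same boundaries throughout, and keep the basic residues just after the TM with the tail so that a TM swap doesn't also move lysines. Add 20 to 30 bp overlaps for Gibson assembly into your existing vectors, padding with native sequence to reach the vendor's minimum length. Check that the HA tags are extracellular, since you'll need that for surface staining.

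You won't need a sorter. Cotransfect each construct with MARCH9 carrying a fluorescent marker, or with an inactive RING mutant or marker-only vector, and stain live cells for HA at 24 to 48 hours. Gate on marker-positive cells and report median HA with ligase as a fraction of that construct's own control, including both parents in each of three runs. A chimera that barely reaches the surface can't be scored as resistant.

Once a region transfers sensitivity, change only the differing residues within it using ordinary primers. If it's the TM, first replace the sensitive protein's span with polyvaline of equal length, keeping its boundary anchors. If that is still downregulated, the replaced side chains aren't required, and the resistant protein's TM probably interferes. If swaps only ever destroy sensitivity, build the combined stalk, TM and tail swap by PCR from these constructs.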